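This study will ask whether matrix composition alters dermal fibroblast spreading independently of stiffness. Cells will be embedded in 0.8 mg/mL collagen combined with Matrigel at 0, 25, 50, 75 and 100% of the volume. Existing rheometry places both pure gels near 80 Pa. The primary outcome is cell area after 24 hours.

Stiffness will be verified in triplicate for every blend before cell areas are compared. Matching the stocks is insufficient, since mutual dilution and reduced fibril connectivity can outweigh reinforcement. We anticipate preserved G′ at 25% Matrigel and values under both pure gels at 50% and 75%. Because this expectation has limited support, measured moduli will determine eligibility. Only blends matching the pure gels will enter the primary comparison. Softer blends will be reported separately, with spreading treated as confounded by simultaneous changes in ligands, mechanics and network structure.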